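A binding assay on ice is meant to reveal whether an inhibitor stops a virus attaching to cells. With cytomegalovirus, binding can look normal in the cold although fewer particles are retained at body temperature. The cold assay possibly captures initial tethering and misses the firmer grip that follows.

Protein designers meet a similar gap. A small helical scaffold can be folded and heat-stable, yet bind its target weakly until crosslinked far from the binding motif. Its helices are possibly misaligned. In both cases, a reassuring measurement stops short of the demanding step.

**Worked case**

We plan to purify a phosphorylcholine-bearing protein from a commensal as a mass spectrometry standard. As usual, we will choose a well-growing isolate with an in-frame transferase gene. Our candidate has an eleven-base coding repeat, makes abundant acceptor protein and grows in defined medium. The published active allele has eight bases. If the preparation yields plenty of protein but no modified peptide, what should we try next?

The producer was chosen on a preliminary qualification, and such qualifications admit candidates that cannot finish the job. An intact frame, like cold binding or a stable fold, leaves the final activity unmeasured. If we take it as proof, we will blame the purification and waste weeks on buffers and larger cultures. The parallels tell us to question the enzyme, but they supply no mechanism or means of repairing it.

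The particular fact is that this transferase makes no detectable product when its tract is eleven bases long. One extra glycine is enough, for unknown reasons. Change to an eight-base isolate with an otherwise reference gene, recheck the tract in the harvested culture, and confirm modification in a small denatured sample before scaling up. Hold any other in-frame length as unresolved until several independent isolates have been assayed against active and frameshifted controls.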